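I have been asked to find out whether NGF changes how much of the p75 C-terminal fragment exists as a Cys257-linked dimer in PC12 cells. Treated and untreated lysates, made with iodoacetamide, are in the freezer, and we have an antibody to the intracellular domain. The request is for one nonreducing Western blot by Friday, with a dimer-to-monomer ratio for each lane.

The ratio needs the monomer, which this fragment can lose into a smear without reductant, probably by aggregating, even after iodoacetamide. That could inflate my answer. I will put 1% β-mercaptoethanol in the SDS sample buffer and heat all tubes identically. This should clear the smear while sparing the transmembrane disulfide, which the usual 5% may break. Since the value rests on one laboratory's experience, I will first run one lysate at 0%, 1% and 5%, with empty lanes between, looking for clear monomer and surviving dimer at 1%.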